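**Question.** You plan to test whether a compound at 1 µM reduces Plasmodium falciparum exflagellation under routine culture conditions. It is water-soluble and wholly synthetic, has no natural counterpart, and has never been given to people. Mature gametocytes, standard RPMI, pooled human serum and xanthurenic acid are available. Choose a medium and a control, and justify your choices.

**Model answer.** Any comparison with and without an additive understates its effect if the cells or medium already furnish it. Thus dendritic cells given no antigen can still stimulate self-reactive T cells, probably by presenting a protein they make themselves. In exflagellation assays, 10% serum similarly masks the need for glucose, which is why that test uses 0.1%, retaining a trace for consistency.

Masking requires a second source, however, and neither donors nor parasites can supply this compound. The control is truly unexposed.

I would therefore use standard RPMI with its 2 g/L glucose and the usual 10% serum. I would split three independent cultures between compound and vehicle, activate with 100 µM xanthurenic acid at room temperature, and compare centres at 20 minutes.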